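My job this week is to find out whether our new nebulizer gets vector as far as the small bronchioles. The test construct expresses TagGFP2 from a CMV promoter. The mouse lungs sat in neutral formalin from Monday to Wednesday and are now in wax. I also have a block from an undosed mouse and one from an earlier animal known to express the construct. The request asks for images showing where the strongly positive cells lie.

My reflex is to book two days for immunofluorescence, on the assumption that paraffin processing has finished off the TagGFP2. But these cells should be packed with it, and even a small surviving share could outshine the tissue. Heat retrieval could wipe out that share before I ever saw it. Looking costs about an hour, so that comes first.

1. I'll cut consecutive 5 μm sections from the test blocks and both controls, and reserve the neighbors for antibodies.
2. I'll rest the slides on a 60°C hot plate only until the wax melts.
3. They get two xylene baths of 3 minutes each to remove leftover wax.
4. Next come 95% ethanol, 75% ethanol and distilled water, for about 3 minutes apiece.
5. I'll mount straight into Vectashield with DAPI, with no retrieval, blocking or antibody.
6. On the widefield, I'll find the bronchioles by their nuclei and promptly capture the FITC channel. The brightest cells should sit just under saturation, and the undosed lung gets the same settings.

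To believe a signal, I need it to be cell-shaped and plainly brighter than equivalent undosed epithelium. Anything that also lights up in red is likely to be autofluorescence.

How far can I trust this? The evidence is qualitative and limited to strongly driven TagGFP2 and mScarlet in lung. Other labs have had uneven results, and reporters such as zsGreen can go dark despite high expression. I'll therefore stain a neighboring section from the known positive to check our own processing. The same distribution would support my direct images, while many extra cells would mean I am undercounting.

If the small bronchioles look blank or borderline, I'll stain their reserved sections before blaming the nebulizer. The same goes if anyone wants dim cells counted.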